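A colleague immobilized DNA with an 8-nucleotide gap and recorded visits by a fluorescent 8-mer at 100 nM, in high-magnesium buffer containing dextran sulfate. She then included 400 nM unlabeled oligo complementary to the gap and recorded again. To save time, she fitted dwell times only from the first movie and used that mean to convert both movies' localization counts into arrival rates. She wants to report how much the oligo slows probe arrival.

The conversion needs redoing, because it assumes that visits last equally long in both movies. Complementary oligo at 100–600 nM can markedly shorten them, even without a designed toehold. Localizations reflect frequency multiplied by dwell time, so her calculation would misreport briefer visits as fewer arrivals.

She should first fit the second movie's dwells, expecting a lower mean. Next she should titrate matched and single-mismatch oligos separately from zero to 600 nM, refitting at every concentration. Where two exponentials are needed, the mean is τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), with a₁ and a₂ the component populations. She can then try 1/τ = 1/τ₀ + kC against concentration C, fitting k herself.

Arrivals must be counted directly. Shorter exposures will show whether brief events are being missed, and a closing movie without competitor will test for lost sites.

Displacement is a plausible but unproven explanation, and results differ between laboratories. If her measured dwells stay flat, she can keep her blocking interpretation.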